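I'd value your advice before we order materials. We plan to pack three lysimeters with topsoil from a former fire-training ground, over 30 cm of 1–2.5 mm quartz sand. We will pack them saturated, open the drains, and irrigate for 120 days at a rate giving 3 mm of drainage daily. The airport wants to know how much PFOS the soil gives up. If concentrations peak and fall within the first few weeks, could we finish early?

Keep running, and budget for extracting the sand as well as analysing soil and leachate. Once drained, a bed like yours retains PFOS. Your start-up will give a small early pulse, but the main breakthrough takes months to begin and builds for over a year. Stopping after that pulse would make the soil look much less leachable than it is.

You are planning only 360 mm of drainage. A rough modelled guide, which may run high, is 60 mm of mean delay per centimetre of thick, coarse sand at around 20% saturation. That gives 1,800 mm, with concentrations climbing much sooner.

Before ordering, feed identical PFOS solution, as dilute as your leachate, to one small outlet containing the bed and one without it, at 3 mm daily. Should the added lag be large relative to 360 mm, start by trying a shallow bed, or none, under a little of your soil. Improvement isn't assured, since PFOS-bearing fines could escape or soil moisture could shift.

If you keep all 30 cm, model its retention, extend the schedule to cover the main rise, and give the airport the sum of leachate and bed PFOS.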